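A pharmacologist would naturally assume that disabling half of a two-armed drug reveals what that half does. Yet when a drug recruits two enzymes to destroy a protein, a version that recruits only one can match the original. It probably builds up more inside cells and works through the enzyme left to it.

Binding tests hold a similar surprise. A fragment of the protein Alix grips a partner at two places. A mutation can break one grip while the pair still come out of a cell extract together, so the damage goes unnoticed. In both examples, what remains covers for what was lost.

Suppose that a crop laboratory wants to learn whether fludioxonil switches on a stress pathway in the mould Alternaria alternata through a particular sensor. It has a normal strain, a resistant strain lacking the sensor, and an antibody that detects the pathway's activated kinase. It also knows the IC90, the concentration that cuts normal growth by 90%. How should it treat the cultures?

Here again, one part is removed and the measurement records only overall success. The sensor is the disabled arm or broken grip, and any other path from drug to kinase could cover for it. The laboratory might then write off the very sensor that matters at ordinary doses.

Unlike the second enzyme or second grip, though, the alternative here has no known identity and can't simply be deleted. The practical handle is dose. In another mould, Aspergillus fumigatus, a resistant sensor mutant ignores fludioxonil at 1 and 10 times the IC90, yet partly activates the pathway at 100 times. Resistance alone therefore can't predict silence.

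Whether Alternaria has the same window needs testing. The laboratory should give both strains solvent alone and those three multiples, with identical culture age, medium and timing. It should judge the sensor at the lowest doses that clearly activate the normal strain, and state the dose range alongside its conclusion.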